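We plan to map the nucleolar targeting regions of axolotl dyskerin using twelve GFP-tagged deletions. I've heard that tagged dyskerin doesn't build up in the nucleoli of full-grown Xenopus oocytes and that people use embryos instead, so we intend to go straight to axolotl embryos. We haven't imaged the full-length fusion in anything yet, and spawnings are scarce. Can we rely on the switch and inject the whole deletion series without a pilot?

No. Test the full-length fusion first. In Xenopus laevis, you can expect tagged dyskerin to accumulate in embryo nucleoli, although in full-grown oocytes it reaches the nucleus without detectable nucleolar enrichment. That knowledge comes from hands-on work in the frog, with no established mechanism that would let you extend it to axolotl. Embryos are a sensible first choice, but if your full-length fusion failed there, twelve negative deletions would tell you nothing about targeting.

Make one batch of full-length mRNA and inject it with a fibrillarin marker into a few early embryos, and into oocytes if you can get them. Image the embryos after gastrulation. Image isolated oocyte nuclei before and after a 20-minute soak in oocyte Ringer's solution, which is used to lower soluble background.

If only embryos show enrichment, use embryos. If oocytes show it, you can use them and spare your spawnings. If neither does, blot for intact protein, then try moving or shrinking the tag. Commit the twelve deletions to the system in which you have seen the full-length protein accumulate.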